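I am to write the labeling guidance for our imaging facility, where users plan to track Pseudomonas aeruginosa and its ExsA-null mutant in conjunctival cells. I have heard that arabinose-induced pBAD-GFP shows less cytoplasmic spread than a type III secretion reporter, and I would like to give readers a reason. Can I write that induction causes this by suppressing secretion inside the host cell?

I can call that the likely cause, but no more. I can say outright that induced pBAD-GFP lowers PAO1's secretion in broth, and that fewer bacteria show spread in corneal cells than with the reporter. Suppression inside cells is an inference, and the reporter could also flatter spread by hiding bacteria whose system is off. Conjunctival users should anticipate an understated strain difference and check for it. I will write "most likely," recommend the reporter for secretion-competent strains with its blind spot noted, and suggest arabinose labeling for the null mutant.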